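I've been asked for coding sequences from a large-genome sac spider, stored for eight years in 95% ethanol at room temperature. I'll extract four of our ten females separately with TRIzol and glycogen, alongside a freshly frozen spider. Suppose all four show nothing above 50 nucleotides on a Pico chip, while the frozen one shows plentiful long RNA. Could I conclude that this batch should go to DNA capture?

I might fear a botched extraction, but the frozen control would exclude that.

Abandoning RNA after long storage does resemble a familiar mistake, in which a durable signal is presumed gone and never sought. Spiders in 95% ethanol can give thousands of genes, probably because drying preserves fragments long enough to overlap and assemble.

But that mistake depends on not looking. I would have measured the whole size distribution in four animals and found nothing long enough for these libraries. Repeated failure is exactly when switching is appropriate.

So yes, I would draw that conclusion for this batch. I'd keep a voucher, extract DNA from the remaining females, and run standard capture with coding-locus baits.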